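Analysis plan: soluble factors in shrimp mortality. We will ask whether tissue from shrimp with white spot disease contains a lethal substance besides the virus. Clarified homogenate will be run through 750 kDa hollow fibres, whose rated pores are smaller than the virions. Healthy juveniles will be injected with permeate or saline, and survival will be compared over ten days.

Excess deaths alone will not identify a soluble factor. With oyster herpesvirus, such fibres can pass about 5% of genomes, possibly through oversized pores, and the permeate kills injected oysters. Clearance of our virus therefore needs measuring.

We will filter full-strength homogenate, first trying 750 kDa followed by 500 kDa, restore starting volumes, and quantify feed, retentate and permeate by qPCR to obtain genomes per injection. Susceptible shrimp will receive permeate, feed or saline, and both dead animals and survivors will undergo qPCR. We will analyse deaths as a soluble effect only if the permeate transmits no infection.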